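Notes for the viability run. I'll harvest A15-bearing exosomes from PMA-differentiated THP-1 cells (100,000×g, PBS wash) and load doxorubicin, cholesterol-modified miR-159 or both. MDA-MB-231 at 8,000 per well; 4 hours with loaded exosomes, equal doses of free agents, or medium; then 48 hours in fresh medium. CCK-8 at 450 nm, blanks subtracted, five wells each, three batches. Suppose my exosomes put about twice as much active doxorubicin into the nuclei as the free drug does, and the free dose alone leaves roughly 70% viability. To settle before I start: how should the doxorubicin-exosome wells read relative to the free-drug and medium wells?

Let's start with what the cells retain when we change the medium. Both drug arms get four hours of exposure, but the exosome arm has twice as much active doxorubicin in the nucleus, where it poisons topoisomerase II. The next 48 hours allow that damage to become arrest and death. Since the free drug leaves 70% viability, we have plenty of room to see a stronger effect. If we assume a simple exponential response, doubling the effective dose gives 0.7 × 0.7, or roughly 50%.

Now, could the carrier itself lower the signal? Macrophage-derived vesicles carry active proteins and RNAs, and could bring traces of PMA. But we wash them, expose the cells briefly and then allow two days in fresh medium. To rival the predicted gap, the carrier alone would have to remove roughly 30% of the signal, which is unlikely at ordinary doses. To erase the gap, it would have to boost growth by roughly 40%, which is also unlikely. An unloaded-exosome arm would help us assign the effect precisely to the cargo, but the prediction doesn't depend on it.

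We should also ask whether CCK-8 will report the difference faithfully. Doxorubicin absorbs at 450 nm, but we remove the dosing medium long before reading, and what remains in the cells is negligible optically. Arrested cells can enlarge and reduce more dye per cell, so the signal may understate the fall in cell number. That could narrow the gap, but is unlikely to reverse it.

So we expect the doxorubicin-exosome wells to have the lowest blank-subtracted absorbance of the three, with free drug in the middle and medium highest. With medium at 100% and free drug near 70%, our rough estimate for the exosome wells is 50%, plausibly 40–60% depending on the slope of the dose response.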